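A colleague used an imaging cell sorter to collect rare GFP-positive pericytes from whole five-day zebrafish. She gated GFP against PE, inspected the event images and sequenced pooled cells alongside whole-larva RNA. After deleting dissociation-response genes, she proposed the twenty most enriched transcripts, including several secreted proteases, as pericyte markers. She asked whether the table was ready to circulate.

Taking the top of a stress-filtered list is customary, but it assumes those transcripts came from pericytes. A few fluorescent pancreatic cells can pass both gating and imaging. Their enzyme transcripts are so abundant and exclusive that they can outrank true markers and stress genes alike. She should check each leading gene's home organ, starting with those proteases, and set aside any digestive block. She should then draw candidates from as far down as known pericyte-restricted markers lie, and confirm them by in situ hybridization in intact larvae.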